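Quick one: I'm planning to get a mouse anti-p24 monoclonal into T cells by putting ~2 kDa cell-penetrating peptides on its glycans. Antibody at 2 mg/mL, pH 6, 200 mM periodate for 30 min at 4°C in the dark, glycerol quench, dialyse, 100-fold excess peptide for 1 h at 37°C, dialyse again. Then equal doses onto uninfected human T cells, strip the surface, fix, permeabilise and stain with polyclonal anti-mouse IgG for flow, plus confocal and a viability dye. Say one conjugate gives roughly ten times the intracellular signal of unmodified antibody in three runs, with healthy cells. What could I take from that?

Follow the antibody first. It spends half an hour in 200 mM periodate, which is a strong dose even in the cold. Its sugars open to aldehydes, some methionines and other sensitive residues may oxidise, and then peptides attach. That could cost it some p24 binding. But it next meets uninfected cells with no p24 to bind, and you detect it simply as mouse IgG, so its affinity plays no part in the signal. A polyclonal stain should tolerate a few damaged epitopes, and any loss would tend to understate uptake.

At the cell, the conjugate sticks to the membrane, possibly with some crosslinked aggregates, and a little could survive stripping. To explain a tenfold difference, that residue would have to supply most of the signal, which your confocal sections would show as a rim or external clumps. Entry through leaky membranes is also unlikely if the cells exclude the viability dye.

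Once taken up, much of the antibody will probably sit in endosomes until you fix it. Permeabilisation exposes that pool along with any in the cytosol, so flow counts both.

With confocal showing signal inside, you could conclude that this conjugation reproducibly gets substantially more antibody into T cells, about tenfold by staining, without evident toxicity at that dose and time. That makes it a good candidate to take forward. Whether it reaches the cytosol and still recognises p24 are separate questions, and a p24 ELISA against unmodified antibody would quickly settle the second.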